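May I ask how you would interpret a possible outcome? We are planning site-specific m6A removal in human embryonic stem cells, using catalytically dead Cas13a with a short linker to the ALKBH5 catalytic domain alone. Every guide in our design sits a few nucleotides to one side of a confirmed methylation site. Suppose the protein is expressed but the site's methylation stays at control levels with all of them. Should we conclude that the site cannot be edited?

No, because that result would only show that those guides failed. With this editor, guides covering an m6A can lower its methylation where guides beside it do nothing, despite the enzyme's preference for unpaired RNA. The direct evidence comes from one site, with indirect support on other transcripts, and the reason remains uncertain. Design two spacers that pair across your adenosine at different positions. Repeat the measurement with a non-targeting guide and the inactive H204A fusion as controls, and withhold judgement on the site until you have those results.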